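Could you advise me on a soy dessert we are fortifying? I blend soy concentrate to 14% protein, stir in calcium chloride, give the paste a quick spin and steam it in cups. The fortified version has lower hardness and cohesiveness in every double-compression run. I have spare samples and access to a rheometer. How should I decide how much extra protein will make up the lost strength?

Hold off on extra protein until you have looked inside the desserts. Calcium can give the raw paste enough structure to retain bubbles during spinning, and steaming merges them into cavities. A sound network then crushes easily, batch after batch.

Start by slicing both versions and photographing the faces. On matching samples, find the linear strain range with a roughened plate and compare storage modulus, G′, at 1 rad/s. Cavities usually disturb G′ less than fracture. If G′ holds while cavities grow, your texture losses point toward defects. If G′ falls and the interiors are solid, network weakening is reasonable.

Test the raw paste too. A loss modulus smaller than G′ warns that it can hold air.

If the cavities differ, degas before gently adding calcium, remixing gently after any centrifugation. This remedy is unproven, so check that holes diminish and hardness returns. Include a calcium-free batch at matching pH, because calcium chloride acidifies the mix. Your soy may behave differently from other legume ingredients, so let these checks guide the reformulation.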